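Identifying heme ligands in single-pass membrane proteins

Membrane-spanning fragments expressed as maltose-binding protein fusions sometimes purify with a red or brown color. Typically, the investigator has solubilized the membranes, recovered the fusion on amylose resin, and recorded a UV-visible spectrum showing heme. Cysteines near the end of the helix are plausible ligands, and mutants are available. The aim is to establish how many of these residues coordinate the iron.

Compare two detergents before assigning ligands. Choosing one for its mildness and UV transparency is risky, because detergent can remove a thiolate ligand while heme stays bound. The wild type may then resemble a cysteine mutant.

Start with fresh Triton X-100, using 1% for solubilization and 0.1% thereafter. Process a second portion of the same membranes in dodecyl maltoside, using 2% and then 0.2%. Blank each sample against its own elution buffer. Triton obscures 280 nm but leaves the Soret region readable, so measure protein separately.

Peaks near 370 and 450 nm suggest two thiolates. A lone peak at 370–385 nm suggests one thiolate or free hemin, and a 450 nm shoulder may indicate a partly disrupted site. If the preparations disagree, examine wild type and mutants together in the detergent preserving six-coordination, and report both results. Verify binding by gel filtration and ligation by electron paramagnetic resonance.

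Evidence for this effect is limited, and some fragments are unaffected, so test each protein. Neither preparation establishes coordination in the native membrane.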